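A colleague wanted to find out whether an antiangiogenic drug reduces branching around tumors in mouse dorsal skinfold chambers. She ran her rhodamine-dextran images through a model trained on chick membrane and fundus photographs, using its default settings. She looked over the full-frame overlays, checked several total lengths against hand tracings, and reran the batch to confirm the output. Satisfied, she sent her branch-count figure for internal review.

None of these checks validates the quantity in the figure. A rerun shows only that the software is deterministic. Length and overall appearance can both pass while branch counts are as much as about ten times too high, because the model can fill one very thick vessel with tiny false connections and mark the same junction repeatedly. If the drug narrows vessels, fewer such errors could look like reduced branching.

She should go straight to the widest tumor vessels in treated and control animals, adding a fine-vessel area for comparison. Since she has seen the overlays, one other person should mark the forks on the raw images, with a fixed rule about capillaries. At high zoom, any traced loop, parallel track or cross-link within a lumen is false. She should tally those junctions separately from duplicates, artifacts and missed branches, then calculate automated/manual for matching regions in each arm.

Common or treatment-dependent false junctions call for hand counts, retraining, or validated length as the endpoint. The size of this error is poorly established, so her own check must decide.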